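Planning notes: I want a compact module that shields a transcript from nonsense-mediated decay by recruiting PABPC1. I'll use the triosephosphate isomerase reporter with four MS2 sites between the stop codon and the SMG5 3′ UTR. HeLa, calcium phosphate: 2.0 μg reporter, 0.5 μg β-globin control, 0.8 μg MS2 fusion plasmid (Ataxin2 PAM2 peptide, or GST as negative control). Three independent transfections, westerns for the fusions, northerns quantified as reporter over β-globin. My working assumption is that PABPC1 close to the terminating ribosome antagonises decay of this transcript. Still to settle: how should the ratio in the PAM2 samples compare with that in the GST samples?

The long SMG5 3′ UTR keeps poly(A)-bound PABPC1 far from the stop codon, so with GST the reporter should decay efficiently. Tethered PAM2 binds the PABPC1 MLLE domain and should bring it back near the terminating ribosome.

Could untethered peptide raise the reporter from elsewhere in the cell? General effects on expression should largely cancel against β-globin, and GST shares the MS2 overexpression. Free PAM2 would, if anything, compete with eRF3 for PABPC1 and favour decay, so it is an unlikely source of apparent protection.

With comparable fusion expression, the reporter/β-globin ratio should be clearly higher with PAM2 than with GST, as a rough guess by a few fold.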